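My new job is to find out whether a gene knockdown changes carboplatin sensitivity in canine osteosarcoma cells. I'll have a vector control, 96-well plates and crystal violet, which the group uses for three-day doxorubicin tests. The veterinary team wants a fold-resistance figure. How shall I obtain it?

An endpoint stain makes me choose when the response counts as finished. Choose too soon, and a gradual effect reads as no effect, much as toads can show no dislike of pesticide-treated sand in an hour yet avoid it over a day.

Here, fatally damaged controls might still be attached and taking up dye, pulling my ratio toward one. In an ovarian line, overlapping 72-hour carboplatin curves can mask considerable resistance, probably for that reason. For dog cells it's only a suspicion, but good replicates and the doxorubicin routine can't settle it.

I'll therefore compare 72- and 120-hour exposures in three independent runs, reaching down to lower doses and choosing a density that keeps untreated wells growing. Each IC50 ratio will carry its exposure time, and I won't report a lack of effect from the early plates alone.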